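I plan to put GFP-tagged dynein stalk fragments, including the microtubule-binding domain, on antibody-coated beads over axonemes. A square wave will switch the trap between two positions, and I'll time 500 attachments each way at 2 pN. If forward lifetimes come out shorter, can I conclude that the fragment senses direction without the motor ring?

Your clock starts just after an abrupt disturbance. Whenever setting up a condition can also change the specimen, what follows may reflect the transition as much as the condition.

Your bonds reach 2 pN through a loading spike thousands of times steeper than a slow ramp. With this fragment, jumps speed forward release, although slow ramps break it at about the same force each way. The spike may alter how the bond fails, but that is unproven. Your result could thus suggest a built-in direction sensor that appears only under this protocol.

Before attributing asymmetry to the protein, run ramps on the same preparation. Fix the trap at 0.025 pN/nm, sweep the stage at 225 nm/s, and accept only attachments beginning at zero force. Overlay release rate against force from both methods, separately for each direction. If they disagree, report the asymmetry as protocol dependent.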